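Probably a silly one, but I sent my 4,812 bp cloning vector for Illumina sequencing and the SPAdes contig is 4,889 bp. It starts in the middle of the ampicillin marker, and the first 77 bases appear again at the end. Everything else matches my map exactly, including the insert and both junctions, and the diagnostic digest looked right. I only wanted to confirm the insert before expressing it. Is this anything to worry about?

Nothing to worry about: your insert is confirmed, and you can go ahead with expression.

- The extra 77 bases are an assembly artefact. SPAdes writes a circular molecule as a linear contig whose ends overlap by its final k-mer size, typically 77 for 150 bp reads. Subtract that from 4,889 and you get exactly 4,812 bp.
- The start position is arbitrary because a circle has to be opened somewhere, so your ampicillin marker is intact.

For a tidy record, delete the last 77 bases, mark the sequence as circular in your plasmid editor, and reset position 1 to match your map. Trim before rotating, or the duplicate will end up inside the marker and look like a real insertion.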